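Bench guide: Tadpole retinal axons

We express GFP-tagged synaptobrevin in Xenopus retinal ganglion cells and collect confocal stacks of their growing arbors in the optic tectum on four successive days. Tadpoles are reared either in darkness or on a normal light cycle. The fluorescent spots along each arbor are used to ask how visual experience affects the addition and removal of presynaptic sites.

1. Leave spots unpaired across days, whatever their size. Developing puncta can move, split and merge within minutes, so pairing mistakes relocation for removal plus addition, probably most in younger arbors.
2. Count with constant settings in the same volume daily, because internal movement preserves totals. Report net density change as 100 × (D₂ − D₁)/D₁, where D = count/volume.
3. Follow individuals only in movies, where identity is traceable. Start with stacks every 30 seconds for up to 30 minutes. These timings come from limited mouse work, so check that successive tadpole frames link unambiguously.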